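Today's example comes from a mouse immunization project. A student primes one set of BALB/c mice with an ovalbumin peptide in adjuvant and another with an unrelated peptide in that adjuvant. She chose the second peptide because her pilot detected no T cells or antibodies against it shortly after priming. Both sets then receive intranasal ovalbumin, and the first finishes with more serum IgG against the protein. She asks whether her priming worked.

All she knows is that the groups differ. A control peptide can pull later titers down to about a third, even when it resembles nothing relevant and looks silent in a pilot. How often this happens is unknown, so she must test her own.

Have her rerun the experiment with a third set primed with adjuvant alone, carried through every ovalbumin dose. Then compare log titers with Tukey intervals. If the ovalbumin peptide outperforms both other sets, priming helped. If it tracks adjuvant alone and the unrelated peptide trails, her control created the gap.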